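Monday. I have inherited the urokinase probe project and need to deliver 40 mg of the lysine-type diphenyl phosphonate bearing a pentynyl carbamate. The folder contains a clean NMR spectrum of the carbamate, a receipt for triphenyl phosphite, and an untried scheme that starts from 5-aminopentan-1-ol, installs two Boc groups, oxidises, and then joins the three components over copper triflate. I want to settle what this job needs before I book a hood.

My yield depends mostly on how I mask that nitrogen. The second Boc is meant to prevent cyclisation, but it may not survive the Lewis acid, and I could expect 5% at best. I will make 5-azidopentanal instead, in small amounts behind a shield, washed free of inorganic azide and never distilled.

Copper(II) triflate in dichloromethane suits my phosphite, and 16 hours at room temperature should return about two-thirds of theory. The alkyne should survive if I exclude reductants. Resin-bound triphenylphosphine in THF with water will then reveal the amine over three days. With so little precedent, I will try both steps first.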